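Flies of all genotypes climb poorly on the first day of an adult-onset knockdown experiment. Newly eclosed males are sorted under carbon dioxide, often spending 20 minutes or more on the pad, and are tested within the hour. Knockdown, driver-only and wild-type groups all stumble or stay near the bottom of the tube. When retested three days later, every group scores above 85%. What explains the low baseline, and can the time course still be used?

The low baseline is almost certainly incomplete recovery from carbon dioxide, compounded by the flies' age. Twenty minutes on the pad can impair climbing for many hours or longer, and the dry gas also dehydrates them. Newly eclosed flies are especially vulnerable and climb unreliably while their cuticle hardens. Failure in the wild type, followed by recovery in every group, points to handling.

The time course is still usable from the retest onward. Exclude the first measurement for all genotypes, report why, and do not normalize to it. Treat the retest as the first valid measurement and compare later decline against equally handled, age-matched controls. If induction had already begun, label that point as day three of induction. Scores above 85% argue against a major developmental motor defect, but they are not a true pre-induction baseline, so any claim about the first three days needs a new cohort.

For the next run, I would do the following:

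1. Sort small batches, keeping each under about five minutes on low-flow, preferably humidified, carbon dioxide. Brief chilling is an alternative, though it also needs recovery time. Aspiration avoids anesthesia when no markers need scoring.

2. House males in their test groups of 10 to 15, so they never need anesthetizing again. Lay vials on their sides until the flies wake, to keep them from sticking in the food.

3. Allow at least 24 hours of recovery, preferably 48, with knockdown still off. Measure the baseline at three to five days old, then induce.

4. Tip flies into the test tubes, allow 10 to 15 minutes to settle, and test at the same temperature and time of day. Average three trials per vial and treat the vial as the replicate.

To confirm the cause, give wild-type males of the same age either no gas or 20 minutes, and test an hour later. Including both newly eclosed and three-day-old flies will show how much immaturity contributes.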